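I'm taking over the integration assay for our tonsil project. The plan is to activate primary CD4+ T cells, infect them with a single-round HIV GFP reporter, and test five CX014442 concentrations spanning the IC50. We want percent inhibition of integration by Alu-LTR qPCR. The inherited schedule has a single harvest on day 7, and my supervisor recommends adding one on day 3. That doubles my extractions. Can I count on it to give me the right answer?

Without the extra harvest, I should expect a flattened curve. Activated primary CD4+ cells given no drug lose much of their integrated signal between days 3 and 7. They lose signal at doses below the IC50 too, but above it the count holds. I'd be comparing a steady number with a dwindling reference. The favoured, unproven explanation is that reporter-expressing cells get outgrown, while this drug quietens the remaining proviruses and so spares their hosts.

Will the added harvest show whether timing distorts my comparison? Yes, as long as the signals stand above background. Is day 3 guaranteed to be the true count? No. Its accuracy hasn't been compared with that of day 7, and unintegrated DNA could contribute early on. It is the estimate to work with, once corrected for background.

I'll seed triplicates for vehicle and all five concentrations, plus uninfected cells, and sample each on both days. Every sample gets nested Alu-LTR qPCR, a matching reaction with the Alu primers left out, and CCR5 qPCR. The no-Alu and uninfected controls give me the background to subtract. Dividing the corrected copies by half the CCR5 count gives copies per cell.

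For each day, percent inhibition is 100 × (1 − treated copies per cell ÷ vehicle copies per cell).

Then I'll divide each culture's day 7 value by its day 3 value, making sure to include the top concentration. Ratios that shift with dose tell me the late curve can't stand for initial integration, without telling me the mechanism. Matching ratios with clear signals mean day 7 would do equally well, since a common loss cancels against vehicle. Where signals sit near background, I'll mark the comparison as unresolved.

The extra extractions are worth doing. I'll present both curves and quote inhibition from corrected day 3 values.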